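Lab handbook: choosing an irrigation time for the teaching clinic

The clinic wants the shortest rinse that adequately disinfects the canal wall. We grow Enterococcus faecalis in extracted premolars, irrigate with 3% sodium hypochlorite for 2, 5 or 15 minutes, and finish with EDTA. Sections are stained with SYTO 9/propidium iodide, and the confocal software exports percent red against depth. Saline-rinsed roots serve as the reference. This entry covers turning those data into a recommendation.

Red signal arises from membrane-damaged bacteria, but it can also come from dentin itself. Hypochlorite degrades collagen, EDTA worsens the erosion, and the porous matrix probably holds dye. This staining fades with depth, just as killing would, so a longer rinse could win merely by causing more damage.

1. Prepare roots with saline, sonically activated 17% EDTA and ultrapure water. Omit hypochlorite, because its damage cannot be rinsed away.
2. Put uninfected roots through every timed regimen, matching imaging settings, depths and root levels. Saline roots lack the damage and cannot supply this background. Evidence for the artifact is limited and no correction factor exists, so these roots are your check.
3. Score only bacterial signal inside tubules at high magnification, because percent red may overstate killing. Exclude haze and rings, and confirm that uninfected roots score almost no killing.
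4. Report the dead-zone area minus the lumen. Divide each section into 16 equal sectors and report the fraction of evaluable sectors with green cells inside that zone, since reach does not guarantee disinfection.
5. Support the recommendation with culture, because both image measures are exploratory. If the red sources are inseparable, use culture alone.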